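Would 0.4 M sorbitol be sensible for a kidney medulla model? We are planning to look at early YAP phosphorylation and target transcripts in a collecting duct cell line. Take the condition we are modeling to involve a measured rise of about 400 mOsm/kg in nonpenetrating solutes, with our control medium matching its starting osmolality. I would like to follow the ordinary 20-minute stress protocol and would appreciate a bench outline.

Yes, the ordinary protocol suits your case. Each mM of sorbitol adds about 1 mOsm/kg, so a rise of 400 mOsm/kg calls for about 400 mM, which is what you were going to use.

Borrowing that dose becomes a problem when the tissue sees much less. The regenerating mouse colon, for instance, gains the equivalent of about 0.1 M. Give HeLa cells that amount and their YAP phosphorylation declines within 20 minutes, with OXSR1 required, whereas 0.4 M pushes it upward in HEK293T cells. Whatever lies behind that difference, you aren't extrapolating from one dose to another.

Here is how I would run it.

1. Grow enough wells for both protein and RNA, with matching confluence and serum in the treated and control groups.

2. Make the treatment medium with 7.29 g of sorbitol per 100 mL of final volume, starting from your control medium. Sterilize it by filtration and prewarm it.

3. Check on an osmometer that it reads roughly 400 mOsm/kg above the control.

4. Change the medium in both groups together, and incubate for 20 minutes.

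5. Harvest the protein wells into cold lysis buffer containing phosphatase inhibitors. Blot for phospho-S127, or S112 if the line is from mouse, and express it relative to total YAP. YAP's osmotic response differs among labs, so let these samples tell you which way your kidney cells go.

6. Run qPCR for CTGF or CYR61 on the RNA wells, and use that to judge activity. A stronger phospho band at this concentration doesn't rule out YAP entering the nucleus.

7. Replicate the experiment on separate days.

State in your methods that the concentration reflects the measured medullary rise, and go ahead with 0.4 M.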